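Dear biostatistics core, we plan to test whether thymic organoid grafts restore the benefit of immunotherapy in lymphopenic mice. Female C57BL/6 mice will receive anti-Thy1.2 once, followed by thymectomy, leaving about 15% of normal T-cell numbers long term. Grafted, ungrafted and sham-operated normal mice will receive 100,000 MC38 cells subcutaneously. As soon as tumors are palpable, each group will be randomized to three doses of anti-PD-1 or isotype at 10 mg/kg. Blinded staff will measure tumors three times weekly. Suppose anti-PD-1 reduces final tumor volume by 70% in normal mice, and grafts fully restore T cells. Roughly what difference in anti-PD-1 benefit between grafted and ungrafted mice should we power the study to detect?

The tempting calculation gives grafted mice the full 70% reduction and ungrafted mice almost none. But only the first half follows from the premise. I have been told that ungrafted mice have few T cells, which doesn't establish that they respond poorly.

Could 15% be enough? That still leaves millions of T cells, and MC38 is immunogenic, with several antigens to recognize. A roughly sevenfold shortage of precursors amounts to fewer than three extra divisions. Survivors also face less competition for IL-7 and IL-15 and tend to become memory-like and easier to activate. Anti-PD-1 acts on existing peripheral cells, so thymic output should matter little over a few weeks.

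Against that, depletion could remove rare useful clones, spare regulatory cells disproportionately, or delay the response until the tumor outruns it. Treatment starts at first palpability, though, when the burden is smallest. Lingering anti-Thy1.2 could kill responding cells, but a single dose should wane. I expect some loss of efficacy, well short of abolition, though laboratories report mixed results on how far starting size determines MC38's response to anti-PD-1. Faster growth in lymphopenic mice needn't widen the gap either, since each group is compared with its own isotype controls.

If ungrafted mice achieve a 60% reduction, I am comparing treated-to-control ratios of 0.40 and 0.30, an interaction of 0.29 on the log scale. Assuming a log-volume standard deviation of 0.6, 80% power at two-sided 5% significance takes about 140 mice in each of the four arms.

I would plan on a difference of only about 10 percentage points, 70% versus 60%, which needs roughly 140 mice per arm and makes a conventionally sized study badly underpowered. I am moderately confident that ungrafted mice will keep most of the benefit, and much less sure of the exact gap, which could be zero.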